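A hemolysis test is meant to reveal whether an implant material bursts red blood cells. I read that reactive bone ceramics can all seem harmless after an hour, yet differ widely after a day. They keep changing the surrounding liquid, possibly doing harm through released ions or rising pH.

Plaque assays count surviving Toxoplasma parasites by the holes that they clear in a cell layer. Mutants with faulty mitochondrial DNA repair can survive the drug atovaquone but grow too slowly to leave holes within the usual week. By about twelve days, they can be counted.

The mechanisms differ, but both tests close before the effect has grown large enough to see.

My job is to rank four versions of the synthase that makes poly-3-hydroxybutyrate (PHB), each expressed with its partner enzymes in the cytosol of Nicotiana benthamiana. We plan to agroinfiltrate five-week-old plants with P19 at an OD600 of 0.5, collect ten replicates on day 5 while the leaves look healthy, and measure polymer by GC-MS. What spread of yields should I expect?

I too would be reading a cumulative effect once, and early, when slow and inactive look alike. My synthases could tie at zero as the ceramics do, and working ones could be written off like the surviving parasites. I expect little or no detectable polymer, and so no ranking. Unlike the parasites, though, my source of signal dwindles, because transient expression fades.

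Cytosolic PHB can be undetectable on days 3–5 even though reporters are brightest then, probably because it gathers slowly. I will mark the patches, re-infiltrate them and pathway-free controls on day 5 with identical fresh mixtures, and harvest on day 13, when polymer is quantifiable. The benefit of the second infiltration has not been separated from that of waiting, so I will keep both, and record leaf damage instead of harvesting to forestall it.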